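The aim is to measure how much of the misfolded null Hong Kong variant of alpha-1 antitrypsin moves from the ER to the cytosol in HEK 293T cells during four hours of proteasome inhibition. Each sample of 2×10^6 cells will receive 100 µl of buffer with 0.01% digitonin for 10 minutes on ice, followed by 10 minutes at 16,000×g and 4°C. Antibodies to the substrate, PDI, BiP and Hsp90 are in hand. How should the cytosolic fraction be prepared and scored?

Before any scoring, the supernatant will be centrifuged again at 100,000×g for 30 minutes at 4°C. The first spin can leave small membranes and their contents in suspension, and PDI and BiP cannot report on membranes that lack them. Substrate that never crossed a membrane could otherwise be counted as retrotranslocated. The size of that error is not assumed for this substrate, so both treated and untreated cells will be checked.

We will retain the first pellet, an aliquot of uncleared supernatant, the second pellet and the final supernatant. Equal cell equivalents will be blotted with the existing antibodies and one against ERGIC-53. An acceptable final supernatant will contain Hsp90 and no detectable PDI, BiP or ERGIC-53.

The outcome will be substrate in the final supernatant divided by the sum in that fraction and both pellets. It will be reported as the soluble share extracted, since extraction may be incomplete. Where substrate stays soluble while ERGIC-53 clears, later replicates will use one spin. Wherever an appreciable share pellets, they will keep both.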